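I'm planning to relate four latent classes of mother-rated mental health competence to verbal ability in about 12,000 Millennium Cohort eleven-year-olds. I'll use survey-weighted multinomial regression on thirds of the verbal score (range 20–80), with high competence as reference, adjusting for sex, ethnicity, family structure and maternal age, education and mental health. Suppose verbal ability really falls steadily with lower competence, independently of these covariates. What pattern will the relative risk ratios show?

You should see a graded pattern. With the top verbal third as the base outcome, the relative risk ratios for being in the bottom third will be above 1 and will rise as competence falls, peaking in the lowest class. Ratios for the middle third should follow the same order but lie closer to 1. Adjustment will probably shrink them, since maternal education in particular tends to track both measures, but an independent association will remain.

Cutting a 20–80 score into thirds discards information, so could it hide the trend? That would be a danger if the classes differed only within one third, such as at the extreme bottom of the scale, or if the sample were small. A steady downward shift, however, moves children across both cut points, and you have roughly 4,000 children in each third. A small class may have wide intervals that overlap its neighbour's, but grouping will cost only some precision.

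The expected gradient holds, with the largest ratio for low competence and the bottom verbal third.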